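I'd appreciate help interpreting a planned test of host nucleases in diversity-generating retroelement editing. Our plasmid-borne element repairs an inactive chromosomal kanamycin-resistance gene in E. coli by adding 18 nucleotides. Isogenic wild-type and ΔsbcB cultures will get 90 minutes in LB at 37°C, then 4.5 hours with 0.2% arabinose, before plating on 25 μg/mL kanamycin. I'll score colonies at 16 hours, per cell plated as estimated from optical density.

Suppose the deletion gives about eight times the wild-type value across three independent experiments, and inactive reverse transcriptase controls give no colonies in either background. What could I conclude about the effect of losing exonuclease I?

You could conclude that losing exonuclease I raises the frequency of retroelement editing at this reporter about eightfold, so the enzyme normally limits editing, directly or indirectly.

The inactive reverse transcriptase controls tie the colonies to the element. Had the deletion promoted ordinary plasmid-chromosome recombination or spontaneous resistance enough to matter, its control would have produced colonies too.

Optical density is only a proxy for viable cells, but to explain this result the mutant would need about eight times as many colony-forming cells per unit of density. A single sbcB deletion grows much like wild type, and both strains receive the same induction. Any modest loss of viability or filamentation in the mutant would make you underestimate its editing, so the normalisation is adequate for an effect this large.

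Because exonuclease I degrades single-stranded DNA from its 3′ end, a reasonable model is that it destroys the element's cDNA before incorporation. Complementing with wild-type and catalytically inactive enzyme would be the natural next step towards that mechanism.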